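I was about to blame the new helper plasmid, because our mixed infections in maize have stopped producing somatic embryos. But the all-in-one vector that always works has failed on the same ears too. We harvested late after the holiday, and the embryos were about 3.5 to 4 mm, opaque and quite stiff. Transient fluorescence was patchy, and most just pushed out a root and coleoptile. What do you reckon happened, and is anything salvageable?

The embryos were almost certainly too old. At 3.5 to 4 mm, opaque and stiff, they transform poorly and germinate instead of forming somatic embryos. The all-in-one failing too means this run says little about your helper.

1. Check any remaining ears for embryos of 1.5 to 2 mm, especially near the tip.
2. Trim roots and coleoptiles from the best plated embryos and allow another week or two, but expect little. Keep only those with fluorescent embryogenic growth.
3. Repeat with fresh ears, checking size from nine days after pollination and splitting each between both systems. If only the mixture fails, investigate the helper, including whether Wus2 has a strong promoter such as PLTP, since weak Axig1 may not make enough to stimulate neighbouring cells. If both fail, check media, acetosyringone and donor health.

Before the next holiday, harvest on time and refrigerate ears in their husks, where they'll keep for a few days.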